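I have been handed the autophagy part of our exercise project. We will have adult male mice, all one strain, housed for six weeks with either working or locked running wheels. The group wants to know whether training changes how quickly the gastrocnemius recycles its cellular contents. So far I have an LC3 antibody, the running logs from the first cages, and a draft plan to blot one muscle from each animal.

A single LC3-II level won't answer this, because a strong band could mean faster production or slower disposal. I need to block disposal and see what builds up. Both housing groups will therefore be split between vehicle and colchicine, 0.4 mg/kg intraperitoneally at 0 and 24 hours, with collection at 48 hours.

My first job is to try that schedule in fed, sedentary wild types. LC3-II ordinarily climbs without any fasting, but some labs don't find this, and I shouldn't assume that a tibialis anterior protocol carries over to our gastrocnemius samples. Without a rise, runners and controls could look alike whatever training had done.

If the pilot works, the food stays. I'll subtract mean normalized LC3-II with vehicle from the mean with colchicine in each housing group, then test the training-by-colchicine interaction.

If it fails, more drug is out, as 0.6 mg/kg can kill mice. I'll call basal flux unresolved and seek approval for matching arms fasted during treatment, closely watched, using the shortest fast that gives accumulation. Those arms would speak only to induced flux.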